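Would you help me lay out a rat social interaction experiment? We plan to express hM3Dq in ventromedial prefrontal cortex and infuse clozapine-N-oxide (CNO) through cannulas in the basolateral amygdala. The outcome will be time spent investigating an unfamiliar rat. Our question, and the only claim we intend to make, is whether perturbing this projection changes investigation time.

Your design suits that question. Terminal hM3Dq becomes a problem when a conclusion depends on the pathway being activated, because CNO can reduce evoked transmission at this connection in slices. Labs obtain different results, so anyone claiming activation should check the direction at their own synapse against receptor-free controls. You are asking only whether a perturbation matters, and that conclusion holds whether transmission goes up or down. You can follow the standard behavioral plan.

1. Randomly assign rats to hM3Dq or a reporter-only vector, and allow about six weeks for expression in the axons. Implant the cannulas early enough for full recovery.
2. Divide each group between CNO and vehicle. These four conditions are the most important feature, since they separate the receptor-dependent effect from effects of the drug or expression alone.
3. Habituate all animals to handling and the infusion procedure. Match infusion volume, rate and delay before testing across conditions.
4. Use the same arena, lighting and session length throughout, with partners matched for age and sex. Have investigation scored by someone blind to treatment.
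5. Measure locomotion as well, because a general change in movement could alter investigation time.
6. Confirm expression and cannula placement afterward, applying exclusion rules written in advance.
7. Estimate the effect as (CNO − vehicle in hM3Dq rats) − (CNO − vehicle in reporter-only rats). Test this receptor-by-drug interaction two-sided, and report its confidence interval alongside the locomotion data.

A clear interaction that is not explained by general movement will support the statement that chemogenetic perturbation of the projection changes social investigation. Keep that wording in the title and figure legends too. Go ahead with the four-group experiment, without waiting for slice recordings.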